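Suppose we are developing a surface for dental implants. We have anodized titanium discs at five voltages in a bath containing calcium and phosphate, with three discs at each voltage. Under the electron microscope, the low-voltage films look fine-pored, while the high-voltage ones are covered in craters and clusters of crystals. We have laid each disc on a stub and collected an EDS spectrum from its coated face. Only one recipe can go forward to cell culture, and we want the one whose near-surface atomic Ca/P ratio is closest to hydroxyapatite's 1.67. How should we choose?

Measure the ratio on polished cross-sections, using the outermost 2 µm of each coating. Spectra taken from above can read up to about 0.5 higher, enough to make a calcium-poor film look ideal while real hydroxyapatite looks too rich in calcium. The gap varies between coatings, so you cannot calibrate it away.

Why does this happen? At 12 kV, the beam reaches roughly 1 to 1.5 µm into dense apatite, and farther into porous material. In a thin coating, it blends the outer layer with the titania-rich layer underneath. On thick coatings, calcium-rich deposits or absorption of phosphorus X-rays by rough features may be responsible, though neither explanation has been tested. A section gives you a flat target and a choice of depth.

Before cutting, record thin-film X-ray diffraction patterns, save your existing spectra, and keep all five recipes in contention. Cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond followed by colloidal silica. Image the section to measure the layers and make sure the outer edge survived.

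Now run at least three separate line scans from the metal outward, preferably on replicate discs, at 12 kV and 5,000–10,000×. Take about three points per micrometer on thick coatings and ten on thin ones. Adjacent points overlap, so they are not replicates.

The outer layer begins where titanium falls and calcium and phosphorus plateau. It ends where both drop into the resin. Average the last 2 µm, omitting resin and voids, and shorten that window if it touches the inner layer. For a coating around 1 µm thick, use 0.5 µm and expect some mixing. For each scan, divide mean calcium atomic percent by mean phosphorus atomic percent, then report each recipe's mean and spread. Include the face-on values, because wet polishing may dissolve calcium salts.

The evidence for this approach is limited and its absolute accuracy is unproven, so check your ranking against diffraction and look for carbonate by infrared spectroscopy. Remember that tricalcium phosphate gives 1.5, carbonated apatite can exceed 1.67, and a mixture can hit the target by chance.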